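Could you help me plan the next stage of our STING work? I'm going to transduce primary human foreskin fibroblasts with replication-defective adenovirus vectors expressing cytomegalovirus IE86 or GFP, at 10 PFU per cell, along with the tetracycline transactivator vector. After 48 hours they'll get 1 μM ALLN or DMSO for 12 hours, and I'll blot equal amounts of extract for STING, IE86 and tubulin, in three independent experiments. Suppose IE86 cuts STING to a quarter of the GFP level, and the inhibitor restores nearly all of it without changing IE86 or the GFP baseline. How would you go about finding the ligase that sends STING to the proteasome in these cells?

Your blot reports how much STING remains, so a rescue tells you that something sensitive to ALLN controls its abundance. The unchanged IE86 and GFP baseline argue against the drug simply removing IE86 or raising STING generally, but they don't identify the protease.

The concentration matters here. ALLN inhibits cathepsins B and L and the calpains at nanomolar to submicromolar concentrations, whereas its inhibition constant for the proteasome is several micromolar, and blocking proteasomes in cells usually takes tens of micromolar. Bringing STING from a quarter to nearly normal in 12 hours requires stopping most of the extra degradation. At 1 μM, ALLN is unlikely to do that through the proteasome, but could readily do it through cathepsins.

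That alternative fits STING particularly well, because activated STING normally travels through the Golgi and is destroyed in lysosomes. If IE86 accelerated that route, perhaps helped by adenoviral DNA activating cGAS, you could see exactly your result with no proteasomal involvement. Finding ubiquitin on STING wouldn't settle it either, since ubiquitin also directs its lysosomal sorting.

I would hold off on the ligase search, because your result more likely reflects lysosomal proteolysis, with calpain a second possibility. First compare roughly 100 nM epoxomicin or bortezomib with bafilomycin A1, E-64d and the calpain inhibitor PD150606. Confirm proteasome inhibition by accumulation of K48-linked ubiquitin conjugates or an activity assay, including in your 1 μM ALLN samples, and check IE86 and viability throughout. A short cycloheximide chase will show whether STING's half-life really changes.

If bafilomycin and E-64d rescue STING and epoxomicin doesn't, pursue trafficking, ESCRT sorting and autophagy. If selective proteasome inhibitors rescue it, then use MLN4924 to test for a cullin ligase, identify IE86-dependent STING partners by mass spectrometry, and validate candidates by knockdown and re-expression, starting with those hits alongside RNF5 and TRIM29.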